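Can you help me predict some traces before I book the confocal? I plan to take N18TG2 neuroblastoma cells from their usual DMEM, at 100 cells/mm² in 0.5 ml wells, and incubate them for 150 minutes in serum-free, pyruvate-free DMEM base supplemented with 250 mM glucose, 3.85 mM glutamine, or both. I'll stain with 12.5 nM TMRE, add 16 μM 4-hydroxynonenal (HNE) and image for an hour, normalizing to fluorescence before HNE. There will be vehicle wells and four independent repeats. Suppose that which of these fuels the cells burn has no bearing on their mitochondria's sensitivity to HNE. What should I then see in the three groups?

If fuel is irrelevant, you would expect three overlapping normalized traces, probably falling after HNE while vehicle traces stay fairly flat.

However, 250 mM glucose is ten times the level in high-glucose DMEM. It takes both glucose-containing media to roughly 550 mOsm/kg, against about 300 for glutamine alone. Over 150 minutes, that will shrink and stress cells, disturbing mitochondria and TMRE loading. Neither normalization nor vehicle wells can remove a resulting change in HNE sensitivity.

So you cannot count on overlap. Both glucose groups could separate from glutamine alone, plausibly depolarizing faster, for purely osmotic reasons. Before booking, check whether 25 mM was intended, and use that, balancing the glutamine-only medium with mannitol.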